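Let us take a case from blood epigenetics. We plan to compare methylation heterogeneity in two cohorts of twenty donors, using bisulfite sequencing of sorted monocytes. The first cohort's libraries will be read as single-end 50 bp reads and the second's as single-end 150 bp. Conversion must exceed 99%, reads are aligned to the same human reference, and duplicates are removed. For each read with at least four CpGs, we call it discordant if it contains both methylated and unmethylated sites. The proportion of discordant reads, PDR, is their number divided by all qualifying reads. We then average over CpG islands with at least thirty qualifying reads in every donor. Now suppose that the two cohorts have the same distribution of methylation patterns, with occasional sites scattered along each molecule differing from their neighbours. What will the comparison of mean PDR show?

We will find a higher mean PDR in the second cohort, even though the two are biologically alike. A read becomes discordant as soon as one CpG differs from the rest, and a 150 bp read covers more CpGs, giving it more chances to include such a site.

As a rough illustration, suppose that each site independently departs from its neighbours' state 5% of the time. A read with four CpGs is then discordant about 19% of the time, and one with twelve about 46% of the time. Our four-CpG threshold sets only a minimum, so it does not equalise the reads. Requiring thirty reads per island improves precision but leaves the bias intact, and because read length coincides exactly with cohort, we cannot adjust it away with a covariate.

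We should trim the second cohort's reads to 50 bp before alignment and repeat the whole analysis, or score the same windows of four consecutive CpGs in both cohorts. The difference should then disappear, apart from sampling noise.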